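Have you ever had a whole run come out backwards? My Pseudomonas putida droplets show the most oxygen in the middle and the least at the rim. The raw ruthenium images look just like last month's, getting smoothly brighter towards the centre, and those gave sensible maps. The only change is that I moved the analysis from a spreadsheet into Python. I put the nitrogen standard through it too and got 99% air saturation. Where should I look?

Look at where the script assigns the nitrogen and air references, because they are almost certainly swapped. Oxygen quenches ruthenium, so your bright centres mean low oxygen, and nitrogen reading 99% shows that the scale is reversed. Your images should only need reprocessing.

1. Print the filename and mean intensity of each reference. Nitrogen, I0, must be the brighter one. Alphabetical sorting puts "air" before "nitrogen", so check the loading order, then the order of the function arguments.
2. If those are right, check the equation. Percent air saturation is 100 * (I0/I - 1) / (I0/Iair - 1), with background subtracted from every intensity. Simply scaling from dimmest to brightest would also put nitrogen near 100%.
3. Test it with I0 = 300 and Iair = 100. Intensities of 300, 150 and 100 should return 0, 50 and 100%. Getting 100, 50 and 0 points to swapped references, while 100, 25 and 0 means linear scaling.

If it still disagrees, run one of last month's droplets through both the spreadsheet and Python, and find the first intermediate value that differs. Once it is fixed, load the references by explicit name and add an assertion that the nitrogen mean exceeds the air mean, so that the same slip stops the script next time.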